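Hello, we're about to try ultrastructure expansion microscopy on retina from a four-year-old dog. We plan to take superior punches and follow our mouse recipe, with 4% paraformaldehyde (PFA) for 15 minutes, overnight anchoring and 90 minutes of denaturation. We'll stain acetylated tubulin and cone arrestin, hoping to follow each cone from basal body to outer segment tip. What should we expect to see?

Your images will span both a robust structure and a delicate one, prepared with timing that was settled in a different tissue. Parts of a single cell can need very different amounts of stabilization, and whichever gets too little may lose its shape when the specimen is heated and swollen.

I would therefore expect your two channels to disagree. Tubulin should show normal basal bodies and connecting cilia. Cone arrestin will show badly damaged, unevenly swollen outer segments, probably because a quarter of an hour doesn't adequately secure their membrane stacks in dog. You would lose the far end of your tracings, and the handsome tubulin might persuade you that this dog had abnormal cones.

Fix the eyecup in 4% PFA for 3 hours and then 2% PFA for 24 hours, and take your punches afterwards. Keep your 90-minute denaturation at 95°C. Although this is about a hundred times longer in fixative, the gel still expands about 4.2-fold, and centrin and CEP290 keep their positions. Expect better preserved outer segments, and confirm that by comparing the cone arrestin channel with an unexpanded section.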